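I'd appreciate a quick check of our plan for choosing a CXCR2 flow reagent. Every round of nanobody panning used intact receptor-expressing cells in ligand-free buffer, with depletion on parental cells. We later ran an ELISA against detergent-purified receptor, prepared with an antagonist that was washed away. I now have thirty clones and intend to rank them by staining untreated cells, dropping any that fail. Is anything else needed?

Added ligands matter when selection on detergent-purified receptor may have favored clones that need a drug to bind cells. Your selection demanded binding to intact cells without ligand, and the antagonist-exposed protein appeared only afterward, so it could not have shaped the panel. Proceed with your ordinary stain, which also matches the reagent's intended use. Incubate each clone at 250 nM for an hour at 4°C, compare receptor-expressing with parental cells, and titrate those with the cleanest separation. It is reasonable to drop the failures.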